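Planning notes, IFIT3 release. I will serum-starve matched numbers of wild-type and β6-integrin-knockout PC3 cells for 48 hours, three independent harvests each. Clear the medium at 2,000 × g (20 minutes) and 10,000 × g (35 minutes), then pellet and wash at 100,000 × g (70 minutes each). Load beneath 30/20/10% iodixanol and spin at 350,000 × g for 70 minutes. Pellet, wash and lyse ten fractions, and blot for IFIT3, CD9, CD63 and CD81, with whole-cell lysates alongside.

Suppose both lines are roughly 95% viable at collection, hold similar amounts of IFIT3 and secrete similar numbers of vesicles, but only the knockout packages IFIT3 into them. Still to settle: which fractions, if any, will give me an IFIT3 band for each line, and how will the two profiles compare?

I'll follow an IFIT3 molecule from the cytosol. Its cell spends two days without serum, which may change secretion, but PC3 cells tolerate this reasonably well, and I am assuming similar viability, IFIT3 content and vesicle output at collection. In the knockout, my molecule gets enclosed in a vesicle and waits in the medium, shielded from proteases. It stays in suspension through the clearing spins, pellets at 100,000 × g and remains enclosed through the wash. Under the gradient, its vesicle floats upward towards its own density. Iodixanol is close to iso-osmotic, so I expect little leakage before lysis.

What if my molecule is instead in one of the 5% of cells that die, in either line? Those cells could spill more IFIT3 than the vesicles carry, so its route matters. As a soluble protein, it mostly leaves with the two 100,000 × g supernatants. If it aggregates, it is either cleared early or stays in the dense loading zone, having no lipid to lift it.

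Could it ride up with endoplasmic reticulum fragments? Small ones can survive clearing and overlap with vesicles in density. However, IFIT3 is mainly cytosolic rather than a resident of that compartment, so only a small share of an already small debris pool should travel this way. To blur my comparison, that share would have to rival the packaged cargo, which seems unlikely. Similar death and IFIT3 content also give it no obvious reason to favour the knockout.

I therefore expect a knockout IFIT3 band in the fractions containing CD9, CD63 and CD81, at roughly 1.10 to 1.15 g/ml. That is probably around fractions three to five from the top, depending on the volumes. Wild type should show similar tetraspanin peaks with little or no IFIT3. Any faint residue at the bottom should be similar in both lines, as should the whole-cell lysate bands.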